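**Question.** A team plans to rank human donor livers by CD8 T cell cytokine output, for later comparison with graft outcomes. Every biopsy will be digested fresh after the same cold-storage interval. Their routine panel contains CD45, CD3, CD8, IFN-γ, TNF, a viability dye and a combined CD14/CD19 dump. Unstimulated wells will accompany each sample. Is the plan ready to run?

**Model answer.** Unequal storage is the obvious threat to such a ranking, but the interval is fixed.

The weak point is that one lineage label, borrowed from routine work, determines which cells are discarded in a particular organ. Labels often extend to populations that their validation never covered. OX40-Cre, used to delete genes in mouse T cells, also deletes them in epidermis, so effects of skin cells can be misassigned to T cells.

Here the misassigned cells would be CD8 T cells, written off as monocytes. In liver they can carry surface CD14, apparently transferred from myeloid cells, and the carriers produce especially large cytokine responses. Their share can range from a few percent to nearly half. The dump would therefore understate each donor's response by a different amount, and could reorder the ranking.

The plan is ready only once CD14 has its own channel. The team should retain the CD19 dump, block Fc receptors, and identify single CD3-positive, CD8-positive lymphocytes before viewing CD14. Because laboratories obtain conflicting frequencies, they should measure the positive fraction, f, in each fresh digest. With p and q as the responding proportions of CD14-positive and CD14-negative cells, donors should be ranked by fp + (1 − f)q.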